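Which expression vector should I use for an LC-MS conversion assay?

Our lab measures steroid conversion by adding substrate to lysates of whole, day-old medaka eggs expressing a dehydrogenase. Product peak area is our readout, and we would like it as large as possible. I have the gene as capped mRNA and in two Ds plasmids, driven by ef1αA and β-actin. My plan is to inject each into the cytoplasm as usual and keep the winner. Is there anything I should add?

Accepted answer: Add yolk injections, or you will probably see a three-way tie and miss the best option. Promoter and site interact. In yolk, ef1αA activity rises about 3.5-fold, whereas mRNA barely improves and β-actin slips. Your lysate includes the yolk, so that extra enzyme counts whichever detector you use.

For production, deliver 2–4 nL of 10 ng/µL ef1αA plasmid plus 100 ng/µL Ac transposase mRNA into the yolk at the one-cell stage. Somewhat fewer eggs will survive. This ranking is established only for luciferase, so verify it by peak area per unit of total protein.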